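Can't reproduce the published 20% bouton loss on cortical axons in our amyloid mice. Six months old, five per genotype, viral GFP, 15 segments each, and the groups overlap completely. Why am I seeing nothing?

My best bet is that five mice per genotype is too few. The mouse is your experimental unit, and if density varies by 15% between animals, you have only about a 45% chance of detecting a true 20% loss. Complete overlap does also suggest that the effect may be smaller in your sample. I'd consider these causes, in order.

1. The estimate is too imprecise. Calculate one density per mouse, then the 95% confidence interval for the genotype difference. If it includes a 20% loss, you haven't contradicted the published result. At that variability, you need about ten mice per group for 80% power, and extra segments help much less.

2. You sampled too far from plaques, or too early. Bouton loss is often concentrated within a few tens of microns of plaques, and burden at six months varies greatly with line, sex and background. Stain spare sections with methoxy-X04 and compare segments within about 30 µm of a plaque with distant ones. If plaques are scarce, use older mice.

3. You measured different axons. Viral GFP can label a mixture of cell types with different bouton densities, and choosing bright, intact segments favours healthy survivors. Match the published area, layer and axon origin, and select segments systematically from a random start, ideally 100 µm or longer.

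4. Your scoring hides the loss. Dystrophic swellings can be counted as boutons, while saturation or coarse z steps obscure small ones. Rescore a subset blind with the published criteria, recording dystrophies separately. Even on healthy axons, GFP counts can include non-synaptic swellings and miss synapses between swellings, so report them as varicosity density. The size of these errors is uncertain and may vary with pathway and method, so check both by electron microscopy if your claim depends on synapse numbers.

Start with the confidence interval, which takes minutes, then compare your wild-type density with the published value. A substantial mismatch points to axon selection or scoring, whereas matching controls and few plaques point to disease stage.

If an adequately sized, well-matched cohort still excludes a 20% loss, report that. Synaptophysin or VGLUT1 staining around plaques would provide an independent check, and can reveal terminals lost along with entire axons.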